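A millilitre of serum holds tens of micrograms of the protein C1r, yet small antibodies that grip purified C1r can barely detect it there. Its partners in a calcium-dependent complex probably obstruct them. Removing calcium breaks up the complex and restores detection.

In brain sections, an antibody against alpha-synuclein can make nerve terminals look empty while one directed elsewhere on the protein still stains them. Aggregation possibly covers the first site. In each case, what surrounds a site seems to matter as much as its abundance.

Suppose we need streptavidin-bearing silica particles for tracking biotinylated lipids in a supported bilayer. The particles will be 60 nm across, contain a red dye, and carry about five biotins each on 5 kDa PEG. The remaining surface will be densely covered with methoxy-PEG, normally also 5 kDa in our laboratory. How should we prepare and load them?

Here too, a small recognition site must work among closely packed molecules. However tight the eventual bond, it forms slowly if the site is rarely uncovered. Methoxy-PEG could screen biotin as partners or aggregates seem to screen the antibody sites. Loading would then fall short, and sparse tracks might be mistaken for scarce lipid.

On comparable gold particles, matching tether and background lengths slows association to about 10²–10³ M⁻¹s⁻¹, probably through burial. Most particles can stay empty at a hundredfold protein excess. For silica this is a suspicion to test.

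A grafted coat cannot be dissociated like the serum complex, so build in clearance by using 3 kDa background under the 5 kDa tether. Add particles slowly to stirred streptavidin at 17, 170 and 1,700 nM, and incubate for an hour. Wash, match particle concentrations, and measure initial capture on a biotin surface, below the transport limit and with a blocked control subtracted. Use the plateau as the reference. If saturation means five proteins, a batch with a tenth of that rate averages 0.5, leaving exp(−0.5), or about 60%, empty. Load at a concentration on the plateau.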